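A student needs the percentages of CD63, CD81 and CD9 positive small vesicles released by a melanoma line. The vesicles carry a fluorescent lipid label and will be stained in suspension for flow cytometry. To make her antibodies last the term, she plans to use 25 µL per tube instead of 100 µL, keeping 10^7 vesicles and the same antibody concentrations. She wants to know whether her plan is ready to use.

What should she do first? She should stain each marker at both volumes, also try 2.5 × 10^6 vesicles, and compare isotype-gated percentages. The smaller reaction can lose about three quarters of the CD63 positives.

Would unchanged CD81 and CD9 results validate the whole panel? They would not, because both can tolerate a reduction that undercounts CD63.

Could she simply double the antibody? That may leave the undercount intact while suggesting saturation. She should accept a condition only when more volume, fewer vesicles and more antibody each fail to raise the percentage.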